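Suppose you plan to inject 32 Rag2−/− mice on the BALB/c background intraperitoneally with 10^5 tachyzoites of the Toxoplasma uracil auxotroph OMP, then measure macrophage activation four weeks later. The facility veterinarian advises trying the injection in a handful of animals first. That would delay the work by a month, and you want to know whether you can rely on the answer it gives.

**1. Can a small pilot guide this decision?**

Yes. It shows how this strain behaves at your dose and route in your host, although so few animals can miss an uncommon death. Culture cannot supply that information. Without ever reverting, OMP multiplies in C57BL/6-background Rag1−/− mice, and 10^6 intraperitoneal tachyzoites kill them in two to three weeks.

**2. How should the pilot be run?**

Give the planned injection to about four Rag2−/− and four wild-type BALB/c mice. Observe them with humane endpoints past day 21, here for the full four weeks. Count peritoneal parasites in any that fall ill, and add a day 12 counting group if your interpretation requires non-replication. Wash recovered parasites and culture them on fibroblasts for three days with and without 300 µM uracil.

**3. What should follow each outcome?**

Growth without uracil means replacing the stock. Illness or rising counts with parasites that still need uracil means changing the strain or dose and repeating the pilot. If the mice stay well and any counts show no rise, inject the 32.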